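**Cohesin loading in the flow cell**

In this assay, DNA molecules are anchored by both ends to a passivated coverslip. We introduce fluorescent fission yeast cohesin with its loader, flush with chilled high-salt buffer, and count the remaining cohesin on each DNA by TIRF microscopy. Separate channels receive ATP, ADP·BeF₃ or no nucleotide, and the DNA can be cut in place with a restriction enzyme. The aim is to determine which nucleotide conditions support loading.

Take the loading count only after prolonged incubation in warm salt. When hydrolysis is blocked, the loader and Smc3 enclose DNA before it enters the main ring. Doubly anchored DNA, like a plasmid, offers no free end, so this intermediate survives a cold flush and slides off after cutting, just as loaded cohesin does.

1. **Prepare two matched flow cells.** One will be warmed, and the other will show what cold salt alone retains.
2. **Stop with cold 750 mM NaCl buffer, then wash three times with cold 500 mM.** This removes free and electrostatically bound protein. Omit nucleotide and analog from here on, so that the intermediate is not replenished.
3. **Hold one cell at 32°C for 60 minutes in 500–750 mM NaCl.** This is the decisive step, because the intermediate comes apart while cohesin loaded through hydrolysis largely stays. A few minutes may be insufficient. Keep the second cell cold in the same buffer, and treat all channels alike.
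4. **Flush both with cold high salt and image.** Use equal, minimal illumination so that bleaching does not imitate release.
5. **Score only intact, doubly anchored DNA.** A broken tether also loses properly loaded rings.
6. **Calculate cohesin per DNA after warming, minus the no-nucleotide value.** This measures completed loading. Report the cold count separately as total salt-resistant entrapment. Their difference includes both the intermediate and any loaded rings lost during incubation.
7. **Compare the channels.** ATP counts should mostly persist, while analog counts should sink toward background. Heavy loss in both calls for a check of protein and tether stability.
8. **Cut the DNA last.** Release now verifies that the survivors were bound topologically.

The temperature and duration come from bead assays, so their use on a coverslip needs checking. For each new preparation, image fresh fields at intervals and adopt a time when analog counts have stopped falling and ATP counts remain. Recalibrate whenever the species, mutant or analog changes.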